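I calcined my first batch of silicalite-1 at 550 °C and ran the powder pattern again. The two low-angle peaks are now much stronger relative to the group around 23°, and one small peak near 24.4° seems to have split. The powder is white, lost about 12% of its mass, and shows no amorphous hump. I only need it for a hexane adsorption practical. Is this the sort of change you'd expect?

Yes, both changes are normal for properly calcined silicalite-1.

1. The peaks near 8° and 9° grow because emptying the channels increases the electron density contrast between pores and walls.
2. The splitting near 24.4° marks the usual change from orthorhombic to monoclinic symmetry after template removal.
3. The 12% loss matches the expected tetrapropylammonium content, and a white powder with no hump indicates a clean burn with the framework intact.

Go ahead with the practical. Dry the powder at about 200 °C for two hours, or overnight if convenient, cool it in a desiccator and weigh it promptly. Expect roughly 0.11 g of hexane per gram at room temperature once the pores are full. Keep the stock tightly capped, since it picks up organic vapours from laboratory air.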